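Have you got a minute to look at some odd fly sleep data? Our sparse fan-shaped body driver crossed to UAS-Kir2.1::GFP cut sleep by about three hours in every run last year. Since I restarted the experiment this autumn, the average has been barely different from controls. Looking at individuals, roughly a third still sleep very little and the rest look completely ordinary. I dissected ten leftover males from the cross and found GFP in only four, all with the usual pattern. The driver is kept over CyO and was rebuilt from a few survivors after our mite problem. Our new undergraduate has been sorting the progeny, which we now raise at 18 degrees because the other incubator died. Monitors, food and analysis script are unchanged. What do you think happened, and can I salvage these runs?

I think CyO siblings are getting into your monitors. Curly is much less obvious in flies raised at 18 degrees, so a new sorter could easily take them for straight-winged. They lack the driver, which fits both the ordinary sleepers and GFP in only four of ten.

Less likely, the rebuilt stock picked up a chromosome without the driver. To check, raise a cross at 25 degrees, sort it yourself and dissect ten straight-winged males. All should have GFP. If some don't, rederive the stock from single males whose progeny express it, or get a fresh copy.

You can salvage runs if you still have the flies matched to their channels. Score each for GFP, or PCR for the driver, blind to sleep, and regroup by genotype. Don't pick out the short sleepers as your experimental group, because that is circular. If the flies are gone, treat those runs as mixed-genotype pilots and repeat them.

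For the repeat, borrow space at last year's temperature, since cool rearing also weakens GAL4-driven expression. If you're stuck at 18, rebalance over a fluorescently marked CyO. Show your undergraduate both classes side by side, and freeze each fly by channel after every run.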